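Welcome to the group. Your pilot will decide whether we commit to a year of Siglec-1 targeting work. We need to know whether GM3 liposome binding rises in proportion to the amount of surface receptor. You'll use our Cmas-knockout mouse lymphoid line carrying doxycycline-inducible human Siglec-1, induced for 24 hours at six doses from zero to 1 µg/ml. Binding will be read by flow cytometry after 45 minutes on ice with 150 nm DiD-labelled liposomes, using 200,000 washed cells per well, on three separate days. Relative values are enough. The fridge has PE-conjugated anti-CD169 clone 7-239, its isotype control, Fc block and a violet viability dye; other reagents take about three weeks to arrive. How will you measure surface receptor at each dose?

The natural choice is the PE-conjugated 7-239 you already have, so I'm asking whether anything would stop its signal tracking receptor number. Doxycycline dose can't stand in for it, because induction is rarely linear.

My first concern is competition. This clone blocks Siglec-1 ligand binding, so adding it before the liposomes could suppress their binding, while adding it afterwards could undercount occupied receptors or displace liposomes. Either could bend the relationship you want to test. That argues against staining both in one well, but you need only a relative value per dose, and sister wells from the same induced culture supply that. A noncompeting antibody isn't worth three weeks.

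Could the cells' own sialic acids mask the receptor to different degrees across the series? Without Cmas they cannot make CMP-sialic acid, so those cis ligands should be essentially absent. The antibody recognizes the receptor protein, and I see no reason it would need sialylation. Internalization should be minimal on ice, and intact cells won't expose their internal pool. Fc binding and dead cells are covered by what is in the fridge, while the uninduced sample, compared with the isotype, will reveal any leaky expression.

Then there is the scale. Too little antibody would compress the highest receptor values and could make proportional binding look cooperative, which a quick titration can prevent. Intermediate doses might also give a mixture of induced and uninduced cells. Medians can jump between those populations, whereas arithmetic means preserve proportionality if it holds cell by cell, so means are the right summary for both PE and DiD.

I'll measure receptor with PE 7-239 in liposome-free sister wells at every dose on each of the three days, using 200,000 washed cells, Fc block and the violet dye, with 45 minutes on ice. The value will be mean PE fluorescence of live single cells minus the isotype signal, relative to that day's top dose. Beforehand, I'll titrate the antibody on fully induced cells to find a saturating concentration that reads within the detector's linear range. I'm confident this will give you the relative receptor measurement you need without ordering anything.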